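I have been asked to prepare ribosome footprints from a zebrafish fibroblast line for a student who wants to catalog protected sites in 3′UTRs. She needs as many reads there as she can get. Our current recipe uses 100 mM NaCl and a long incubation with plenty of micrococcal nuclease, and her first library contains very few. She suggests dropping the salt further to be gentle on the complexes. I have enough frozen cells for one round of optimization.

Her suggestion assumes that salt is knocking the complexes off. But I know 3′UTR footprints hold up in high salt and disappear under heavy digestion faster than coding ones do. Our low-salt, long incubation is therefore a recipe for losing them. I should raise the salt and ease off the enzyme.

I'll begin with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using roughly 100 units for 40–60 minutes at room temperature. Reading-frame information will suffer, but she doesn't need it.

Can I trust this in fish cells? Reports from other groups are mixed, so I'll split the lysate and run low, middle and high doses at both 100 and 350 mM. My readout will be 3′UTR reads as a fraction of all mRNA reads. Gradients, read lengths and 18S rRNA content will tell me how far each digestion went. If equally digested tubes agree, salt was probably just slowing the nuclease.

I must also tell her that recovering these sites won't show that they are translated.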